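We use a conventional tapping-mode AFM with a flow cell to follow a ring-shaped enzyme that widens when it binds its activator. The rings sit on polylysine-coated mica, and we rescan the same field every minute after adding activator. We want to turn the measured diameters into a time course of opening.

Each diameter reflects both ligand action and surface restraint. If opening requires breaking surface contacts that add a barrier ΔG, then roughly k(observed) = k(free) × exp(−ΔG/RT). Polylysine may therefore slow the rings it steadies, and averaging cannot remove that bias.

Reduce the barrier first. Treat uncoated mica with 1 M KCl for 30 minutes, rinse, and adsorb the enzyme. Let rings wander, then locate, align and average about ten per time point, reducing random noise roughly threefold. This mechanism is unproven, so compare both surfaces with identical buffer and activator delivery.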